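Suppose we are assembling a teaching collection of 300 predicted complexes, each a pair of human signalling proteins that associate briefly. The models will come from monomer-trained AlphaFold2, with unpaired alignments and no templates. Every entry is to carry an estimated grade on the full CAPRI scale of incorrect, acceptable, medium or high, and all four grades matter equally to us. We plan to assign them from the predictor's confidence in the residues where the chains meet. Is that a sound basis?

Some of you will want to reach for Rosetta here, so let us recall when that pays. If you pool models of this kind and ask a yes-or-no question, wrong versus medium or better, interface energy after constrained relaxation separates them better than interface pLDDT or pTM. Results on that differ between labs, so you would check the advantage on solved complexes run through your own pipeline.

But look at what our collection needs. We are grading across all four classes, and on that task interface pLDDT ties Rosetta energy and beats the IRAD and ZRANK2 scores. Relaxing 300 models would cost computing time with no expected gain in the grades.

So here is the procedure. First, in each model, find every residue that lies within 4 Å of the other chain, taking residues from both partners.

Second, read their pLDDT values, which AlphaFold2 writes in the B-factor column, and average them, counting each residue once. If the chains have no contacts, set the score to zero. Do not substitute the whole-model average. Wrong models mostly consist of well-folded chains in the wrong place, so that average says little about the pose.

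Third, take similar complexes whose structures are known, model them with identical settings, and grade each model against its experimental structure by the CAPRI criteria.

Fourth, use those graded models to place three score boundaries between the four classes. A value of 84 is a first thing to try for marking off the trustworthy models, but test it on this reference set before relying on it.

Finally, apply the boundaries to the collection, and label each grade as an estimate of structural accuracy, since no score shows that two proteins bind. We will grade by interface pLDDT, as planned.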